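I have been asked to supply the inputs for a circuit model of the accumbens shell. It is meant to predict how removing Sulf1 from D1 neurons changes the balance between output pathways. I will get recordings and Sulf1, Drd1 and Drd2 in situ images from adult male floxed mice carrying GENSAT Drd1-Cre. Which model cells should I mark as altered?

I can't take that from the driver's name. In these mice, most shell D2 neurons also score negative for Sulf1, so my model could blame D1 cells for changes arising elsewhere. Whether that reflects developmental deletion or an intact gene turned down remains open.

I'll request Cre-negative and germline-null sections processed with the conditionals, then count dots blind in both classes. A D1-only model needs D1 counts matching nulls and D2 counts matching controls. If both are reduced, I'll mark both as altered and drop the D1-only interpretation.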